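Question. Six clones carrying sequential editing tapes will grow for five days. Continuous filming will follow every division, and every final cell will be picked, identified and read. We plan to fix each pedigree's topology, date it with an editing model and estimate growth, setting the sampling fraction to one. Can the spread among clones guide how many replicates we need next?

Model answer. The plan holds part of a model still, which can transfer that part's errors to the fitted quantities. Re-dating a fixed UPGMA topology can more than double inferred growth, probably because misplaced cells force divisions early. Such cases call for joint inference or simple rescaling, with sampling estimated.

That distortion needs a topology that could be wrong, however. These pedigrees are observed directly, and complete recovery makes the sampling fraction exact.

So proceed as planned. Fix each topology, set the origin at five days and report net growth with its interval. Use the spread among the six estimates as a rough standard deviation in the usual replicate calculation.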